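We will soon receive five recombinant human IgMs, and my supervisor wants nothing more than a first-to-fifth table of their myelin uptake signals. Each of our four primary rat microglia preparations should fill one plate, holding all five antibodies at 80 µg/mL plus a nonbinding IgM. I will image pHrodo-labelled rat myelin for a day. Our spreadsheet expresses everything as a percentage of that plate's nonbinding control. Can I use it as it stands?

Yes, the spreadsheet suits this job. The time to worry about an IgM denominator is when you want to say that an antibody raises uptake above its untreated level. ChromPure Human IgM, for one, can reduce the 24-hour myelin signal of rat microglia in low serum, so exceeding it need not mean exceeding vehicle.

Your table makes no such claim. The five antibodies will be side by side at one concentration, and each will be divided by the same control value. Even if that value were halved, all five percentages would simply double, leaving first place first and fifth place fifth.

Start by making the wells comparable. Use one buffer for all the IgMs, one seeding density and one batch of labelled myelin, and retain complement with something like 0.5% serum that has not been heat-inactivated. Assign replicate wells to random positions.

Next, photograph the plate every two hours for the full 24, keeping the exposure constant. Subtract background, find the area under each well's trace and take the mean for each antibody. Let the spreadsheet calculate 100 times that mean divided by the control mean from the same plate.

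Then combine the four preparations by taking each antibody's geometric mean percentage, which means averaging the four logarithms and converting back. This keeps a plate with an unusually dim control from carrying extra weight.

Finally, sort those geometric means and show the position from each preparation beside them. Where two antibodies keep trading places, mark them as close, since that variation cannot come from their shared divisor.

Keep the percent-of-control calculation, and give your supervisor the first-to-fifth table that it produces.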